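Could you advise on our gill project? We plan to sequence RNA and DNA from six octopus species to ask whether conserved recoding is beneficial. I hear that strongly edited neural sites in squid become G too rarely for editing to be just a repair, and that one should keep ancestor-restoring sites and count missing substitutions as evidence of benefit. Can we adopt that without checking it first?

Keep the sites, yes, since ancestral G demonstrates only earlier tolerance. The inference needs checking. Squid sites can show that deficit, and some probably benefit from editability, but labs split over whether recoding or synonymous edited sites become G faster, and octopus gill may differ.

Compare those classes first, changing species and ancestral editing calls in turn. Then bound the number that must prefer G were editability valueless, and test the substitutions this predicts with both neighbouring and distant backgrounds. Claim group-level support only if a deficit persists throughout, and otherwise report what it depends on.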